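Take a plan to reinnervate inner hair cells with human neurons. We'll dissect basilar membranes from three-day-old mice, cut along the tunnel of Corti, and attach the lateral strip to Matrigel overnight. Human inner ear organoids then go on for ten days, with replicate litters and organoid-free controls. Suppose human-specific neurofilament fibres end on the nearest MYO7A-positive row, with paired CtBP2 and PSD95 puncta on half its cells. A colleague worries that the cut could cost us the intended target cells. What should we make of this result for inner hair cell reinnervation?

Picture where an inner hair cell sits as the blade comes down. It is on the medial, modiolar side of the pillar cells, with the three outer rows across the future tunnel. A cut along that line leaves it on the piece you discard, so however cleanly you cut, it never reaches the Matrigel.

The first-row outer hair cell does make the trip. It loses its nerve supply, settles overnight, and is then the nearest target for arriving human fibres. It expresses MYO7A and, being immature, has ribbons and can accept afferent contacts, so paired CtBP2 and PSD95 puncta don't distinguish it from an inner hair cell. A stray cut might retain a few inner cells, but hardly a consistent row across litters.

Leftover mouse fibres are a small concern, because they should degenerate within days without their cell bodies, and your human-specific stain and organoid-free controls address them. Blade damage could kill some edge cells but wouldn't explain the contacts on survivors.

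Your colleague is right about losing the target: this result most likely shows putative human synapses on outer hair cells. Keep the medial strip with the spiral ganglion removed, or use an intact denervated organ of Corti, and confirm identity with VGLUT3 versus prestin or oncomodulin before claiming inner hair cell reinnervation.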